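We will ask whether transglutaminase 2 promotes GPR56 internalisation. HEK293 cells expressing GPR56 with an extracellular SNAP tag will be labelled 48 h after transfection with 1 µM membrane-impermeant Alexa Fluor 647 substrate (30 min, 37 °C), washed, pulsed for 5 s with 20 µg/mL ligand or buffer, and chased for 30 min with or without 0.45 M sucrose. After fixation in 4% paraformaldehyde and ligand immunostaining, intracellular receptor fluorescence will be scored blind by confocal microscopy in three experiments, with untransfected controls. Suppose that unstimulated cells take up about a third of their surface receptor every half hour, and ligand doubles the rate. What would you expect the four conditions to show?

Let's follow a receptor from the moment the dye arrives. It is labelled at the surface, but the cell is at 37 °C and keeps endocytosing. The dye cannot cross membranes by itself, yet it rides inside on the receptor, beyond the reach of our washes. With a third of surface receptor entering every half hour, this is substantial. Allowing for gradual labelling and surface replenishment, roughly 20 to 30% of the label could be inside before ligand arrives. Untransfected controls won't reveal that pool.

Next comes the five-second pulse. It is brief, but bound ligand can stay through the chase, and we are supposing that it doubles the rate, so we needn't doubt it here. Sucrose then shrinks the cell and largely stops clathrin-mediated uptake. It cannot undo what happened during labelling.

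Let's start with a quarter inside and ignore recycling and degradation. In buffer, a third of the remaining three quarters enters, bringing us to about half. Doubling the rate leaves four ninths of the starting surface pool outside, bringing us to about two thirds inside. With a perfect sucrose block, we stay at a quarter. Had we started with surface label only, those figures would have been 33%, 56% and zero.

So we expect intracellular receptor in all four conditions: roughly 50% with buffer, 65 to 70% with ligand, and 25% in both sucrose groups, or somewhat more if the block is incomplete. Ligand's effect should be visible, but compressed to about 1.3-fold. Puncta in sucrose would mostly be preloaded receptor lacking ligand staining, and we shouldn't read them as sucrose-resistant uptake. To measure the chase itself, we should label at 4 °C, wash cold and rewarm at stimulation, and fix a time-zero sample to establish the starting internal signal.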